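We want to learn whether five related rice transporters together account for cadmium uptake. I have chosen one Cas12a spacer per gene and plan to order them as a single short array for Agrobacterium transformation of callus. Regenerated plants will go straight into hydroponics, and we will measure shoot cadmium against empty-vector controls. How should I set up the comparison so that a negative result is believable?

Flank every crRNA with hammerhead and HDV ribozymes, and express the joined units from a strong Pol II promoter separate from the nuclease's. Use both features together. Although Cas12a processes arrays, a compact one can leave working alleles in most rice regenerants, even with its own promoter and terminal ribozymes. Those alleles could sustain uptake and make the transporters look irrelevant. Other laboratories report mixed results with these layouts, so verify yours by sequencing all five amplicons, and compare controls only with plants that carry disabling biallelic edits throughout.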